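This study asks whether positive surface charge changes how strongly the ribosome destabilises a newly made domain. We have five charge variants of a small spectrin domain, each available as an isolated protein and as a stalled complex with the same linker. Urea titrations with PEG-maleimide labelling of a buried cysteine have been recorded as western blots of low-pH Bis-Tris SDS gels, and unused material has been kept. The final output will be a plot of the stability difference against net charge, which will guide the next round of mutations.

Band assignment will precede all fitting. Intermediate urea concentrations can make peptidyl-tRNA migrate faster even in SDS, whereas isolated proteins are not expected to shift. Fixed-height measurement could therefore bias only the ribosome-bound values and masquerade as an effect of the ribosome.

For each complex, we will run an unlabelled urea series beside portions treated with RNase A after incubation. Uniform migration of the digests at the free-chain position will identify a dip as tRNA-dependent, and it will not be counted as degradation or unfolding. Persistent differences will prompt checks for incomplete digestion, proteolysis and gel distortion. Because the evidence rests on one protein system, every variant will be checked.

Resolved bands will be boxed per lane, within the linear range, to give f = labelled/(labelled + unlabelled). Points below about 3 M, a limit set by ribosome dissociation, will be fitted to f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], baseline a, amplitude b and midpoint C. We will assume each variant retains its isolated m, and plot m(C isolated − C bound) against charge.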